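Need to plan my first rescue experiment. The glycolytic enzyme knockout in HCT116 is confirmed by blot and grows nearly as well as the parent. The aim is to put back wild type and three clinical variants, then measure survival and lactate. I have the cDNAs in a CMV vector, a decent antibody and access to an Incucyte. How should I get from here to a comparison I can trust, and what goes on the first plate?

I'd make stable pools with matched expression, but first find a condition where the knockout clearly struggles. With near-normal growth, you have little survival defect to rescue yet.

The first plate should therefore be just parent and knockout. Seed about 3,000 cells per well in a 96-well plate, with four to six wells per condition and PBS around the edge. Compare normal medium, low glucose (1 to 2 mM) and an oligomycin series (about 1 to 1,000 nM), which forces reliance on glycolysis. Image every three hours for four days with a dead-cell dye, and measure lactate on a sister plate. If neither readout separates, check for a compensating paralogue or residual enzyme activity.

Meanwhile, sequence the constructs and confirm expression with a 48-hour transient transfection. Then build the comparison:

- Make six pools: parent with empty vector, and knockout with empty vector, wild type or each variant. Select for about two weeks at a dose set by a kill curve, checking that the knockout isn't already resistant.
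- Blot against the parent, because CMV overexpression can hide a partial defect. If levels are far above endogenous, or your vector lacks a marker, use low-MOI lentivirus with a weaker or inducible promoter.
- Measure survival under the condition that best separated parent from knockout, using dead-cell counts as well as confluence.
- For lactate, switch to fresh medium with dialysed serum, since ordinary FBS contains lactate. Sample at four to six hours, before cells start dying, subtract a medium-only blank and normalise to cell number.

Run all six pools together on three separate days, treating each day as one replicate. Wild type must restore near-parental behaviour before you interpret the variants, which you can then report as a percentage of wild-type rescue.

If wild type instead lowers survival, suspect overexpression first. An abundant paralogue might also push combined activity too high, making a harmful variant look no worse than wild type. To test that possibility, run the pools with control or paralogue siRNA, at a dose that leaves the empty-vector knockout healthy. A variant that stays toxic while wild type recovers is probably more than just inactive.

If one variant gives consistently little protein, check its mRNA before adjusting expression, because instability may be the disease mechanism.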